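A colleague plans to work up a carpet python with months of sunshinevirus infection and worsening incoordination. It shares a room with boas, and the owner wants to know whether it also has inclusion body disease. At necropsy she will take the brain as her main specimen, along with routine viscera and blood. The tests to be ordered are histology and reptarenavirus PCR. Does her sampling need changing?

Her sampling is sound. Brain becomes a poor choice when someone tries to culture sunshinevirus from a carpet python infected for months, because it yields no isolate despite its lesions. That job calls for high-load oral-cloacal swabs, plus liver and kidney. Her order contains only histology and PCR, and neither depends on growing a virus.

The brain also bears directly on the owner's question. Both diseases affect it, their lesions overlap, and a sunshinevirus-positive swab cannot exclude a second infection. She therefore needs to read the brain sections together with a test specific for reptarenavirus.

She should use clean instruments to set aside fresh brain for reverse-transcription PCR, and submit the blood for the same assay. The remaining brain and the visceral samples should go into neutral buffered formalin. The pathologist should describe the lesions, search for eosinophilic cytoplasmic inclusions, and interpret the findings with the PCR results in hand.

The plan is approved as written, with brain as the main specimen.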